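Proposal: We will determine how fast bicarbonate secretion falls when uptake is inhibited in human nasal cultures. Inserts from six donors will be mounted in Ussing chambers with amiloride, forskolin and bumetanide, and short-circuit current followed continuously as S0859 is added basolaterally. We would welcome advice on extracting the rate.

Review: You are reading one process from a net signal. If the inhibitor also stimulates another contributor, the changes partly cancel. BES, used to stop methane-making microbes, can itself raise methane output in oxygenated lake water, making their share look too small.

Your early inhibition could be masked likewise, creating a false lag. In bronchial cultures, S0859 briefly raises current even with CFTR blocked, probably through calcium-activated chloride channels, since CaCCinh-A01 inhibits the rise. For nasal cells this is only a suspicion, so compare S0859 with vehicle under CFTRinh-172. If a rise appears, fit after it, or use CaCCinh-A01 once shown to remove it and spare CFTR current. Subtract the blocked trace only if it returns to baseline, since some preparations show real inhibition without CFTR.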